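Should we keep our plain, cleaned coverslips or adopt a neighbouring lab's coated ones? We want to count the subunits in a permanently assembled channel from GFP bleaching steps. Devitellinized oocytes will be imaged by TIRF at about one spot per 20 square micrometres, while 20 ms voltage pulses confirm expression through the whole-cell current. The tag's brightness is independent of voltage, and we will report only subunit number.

Overlapping spots are the first worry in most counting experiments, but at your density they will be rare.

You are also pulsing a membrane that lies against an insulator, where the scant fluid underneath resists current and slows charging. On plain glass, the imaged patch may well fall short of the command during your pulses. Anyone timing voltage-driven movements there would get falsely slow answers, and would need a hydrated spacer such as high-molecular-weight polyethylenimine.

Your count has no such dependence. The channel has the same number of subunits at any voltage, and the tags shine equally brightly whether the pulse arrives promptly or late. The current that confirms expression comes mainly from the well-clamped membrane facing the bath.

Keep the plain coverslips, and count bleaching steps in the ordinary way.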